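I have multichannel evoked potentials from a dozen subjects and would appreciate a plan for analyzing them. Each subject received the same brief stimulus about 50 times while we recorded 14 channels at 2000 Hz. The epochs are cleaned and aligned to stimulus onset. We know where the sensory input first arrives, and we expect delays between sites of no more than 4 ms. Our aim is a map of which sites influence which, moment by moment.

A quickly produced map could show connections that do not exist and give your real source no clear lead. That is the risk when a General Linear Kalman Filter is fitted to all epochs jointly at 2000 Hz with constants around 0.02. The joint estimate reacts quickly but has high variance, and the many lags give noise plenty of room. Goodness of fit will not warn you. Here is what I would do.

1. Fit every epoch independently at the full rate. This matters most, because averaging the resulting networks suppresses their chance errors. Returns diminish after about 20 trials, so you have enough.

2. Multiply the longest delay by the sampling rate to get the order, which gives eight. Lean slightly higher if information criteria conflict.

3. Choose 0.02 to 0.05 for both the noise covariance constant and the coefficient drift constant.

4. For each epoch, compute A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where A_r contains the coefficients at lag r and Fs is the sampling rate. Take |A_kj|² / Σ_m |A_km|² as the squared partial directed coherence from j to k, and average over epochs and your frequencies of interest.

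5. Sum the outflow from each site. When the known input site peaks, subtract its strongest rival's value and bootstrap the difference over subjects. The whole 95% interval should be above zero.

6. Check that expected targets receive more than equidistant control electrodes, and that peak timing is physiologically sensible, allowing for the lag that separate fits introduce.

7. Rerun with neighboring orders and constants, since support for these exact values is narrow.

If precise timing later becomes essential, apply an antialiasing filter, downsample to 500 Hz, and fit jointly with two lags and constants of 0.02 to 0.05. Be aware that very brief interactions may disappear.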